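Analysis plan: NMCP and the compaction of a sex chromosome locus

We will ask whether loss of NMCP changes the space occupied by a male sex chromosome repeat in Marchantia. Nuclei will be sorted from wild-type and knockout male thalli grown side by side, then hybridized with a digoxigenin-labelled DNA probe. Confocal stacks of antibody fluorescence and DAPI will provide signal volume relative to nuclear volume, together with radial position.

Eligible samples. Only thalli fixed in 0.1% formaldehyde before nuclear isolation will enter the comparison. Both genotypes will receive 125 µL of 16% stock in a final 20 mL, for equal times at the same temperature. Routine fixation leaves this repeat undetectable in the knockout even when wild type looks excellent, whereas 0.1% makes it measurable.

Quality control. We will require unbroken DAPI outlines in both genotypes and the familiar compact, preferentially peripheral wild-type pattern. These criteria screen for gross damage. They leave open whether light fixation preserves native mutant chromatin structure.

Outcomes. For each genotype and harvest, we will first report the number of intact nuclei with signal divided by all intact nuclei scored. Relative volume and radial position will then be compared between identically fixed samples. Blank nuclei will not be assigned zero volume.

Blank preparations. A persistently negative knockout will be examined on chromosome spreads from thalli fixed in 3:1 ethanol and acetic acid at 4°C for 30 minutes, beside a wild-type male. If its spreads label, we will record the repeat as present and exclude that nuclear preparation from spatial analysis.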